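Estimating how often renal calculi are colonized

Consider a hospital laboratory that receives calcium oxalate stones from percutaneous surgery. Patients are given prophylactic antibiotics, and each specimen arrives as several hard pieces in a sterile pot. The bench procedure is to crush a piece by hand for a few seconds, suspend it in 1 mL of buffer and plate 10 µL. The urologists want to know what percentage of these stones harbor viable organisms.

A percentage taken straight from these plates would probably be too low. Only 1% of the suspension reaches each plate, so a stone releasing 200 CFU/mL gives about two colonies. If most of its cells stay locked in coarse debris, it may give none. Brief hand crushing can lose something like a quarter of positive stones.

Bead beating is preferable because a single short cycle apparently releases more cells than it kills. Weigh the piece and seal it in a reinforced tube with metal beads and 1 mL of sterile buffer. Run it for 15 seconds at about 8,000 rpm, having checked on spare material that this makes a slurry. Spread 10 µL each on blood and MacConkey agar, and incubate at 37°C in 5% carbon dioxide for 48–72 hours. Identify even lone colonies, multiply counts by 100 for CFU/mL, and check sparse growth against processing blanks and urine cultures.

The size of the benefit is uncertain, and thorough grinding might reduce it. Processing mass-matched portions both ways will show the local difference.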